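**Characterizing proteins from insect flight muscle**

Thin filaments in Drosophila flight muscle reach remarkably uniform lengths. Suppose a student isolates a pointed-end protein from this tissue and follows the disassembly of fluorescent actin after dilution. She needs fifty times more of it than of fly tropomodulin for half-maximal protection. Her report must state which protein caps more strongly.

The customary ranking by disassembly overlooks half of capping. Some proteins stop incoming subunits at around a hundredth of the concentration needed to retain existing ones, enough to overturn a fiftyfold deficit. Evidence for this is narrow, so growth must be tested directly.

Preincubate seeds whose barbed ends are blocked with each protein, spanning low nanomolar to micromolar doses. Supply 2 µM actin (8% pyrene-labeled), normalize the initial slopes to an untreated sample, and fit the dose giving half-maximal inhibition. Then rank the proteins twice, once for growth and once for shrinkage.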